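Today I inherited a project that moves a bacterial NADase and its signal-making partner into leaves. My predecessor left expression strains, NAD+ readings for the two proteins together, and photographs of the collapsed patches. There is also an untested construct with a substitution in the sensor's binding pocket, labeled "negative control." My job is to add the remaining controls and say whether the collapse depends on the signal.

That label records an intention. If the sensor also keeps the enzyme quiet, breaking it might unleash activity. ThsA can behave this way in leaves, although I cannot generalize from one enzyme in one host.

Before anything else, then, I need to see the mutant next to wild type with no partner present. I'll use eds1 leaves and include dead enzyme, empty vector and an always-active NADase. A second round gets the working partner or its catalytic mutant, diluted until the working one has no effect alone. I'll begin at OD600 0.4 each and keep the total at 0.8. NAD+ and blots come at 40 hours, leakage from day three, and photographs on day five or six.

Extra depletion by the lone mutant at equal protein means autoactivity, and disabling its active site should cure that. I can write "signal-blind" only if resting activity is no higher and the partner changes nothing, with expression low enough to leave measurable NAD+. For the question I was actually given, my control is wild type plus dead partner.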